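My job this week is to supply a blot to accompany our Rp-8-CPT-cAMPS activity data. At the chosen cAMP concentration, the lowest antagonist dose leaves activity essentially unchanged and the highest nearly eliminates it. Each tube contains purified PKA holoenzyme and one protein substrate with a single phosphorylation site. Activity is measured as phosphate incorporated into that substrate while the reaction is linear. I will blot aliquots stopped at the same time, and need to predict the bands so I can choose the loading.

Can I use the activity data as my guide? In intact cells, I would hesitate to predict phosphorylation from a response that resisted an inhibitor. A downstream function can be fully driven by one small, saturated PKA pool, while a whole-cell blot sums many substrates and pools and shows a loss.

These tubes contain one well-mixed enzyme and one site, and the activity assay counts the very phosphate that the antibody detects. No downstream step lies between the two measurements, so neither can have reserve that the other lacks. The direct prediction is right.

I expect an essentially unchanged band at the lowest antagonist dose and a band near background at the highest. I will load equal amounts of substrate, include a reaction without cAMP, and use a dilution series of the uninhibited sample to keep detection linear. After subtracting the signal without cAMP, I will express each band as a fraction of the uninhibited one and plot it beside the activity data.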